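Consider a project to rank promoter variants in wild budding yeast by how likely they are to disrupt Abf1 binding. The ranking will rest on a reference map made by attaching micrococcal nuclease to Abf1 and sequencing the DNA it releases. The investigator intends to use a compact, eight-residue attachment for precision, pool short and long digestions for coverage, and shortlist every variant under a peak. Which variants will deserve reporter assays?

The shortlist depends chiefly on which peaks are admitted. At about 30 seconds, peaks are reproducible and have strong motifs. Pooling adds late, poor-motif peaks, which may represent transient binding or simply nonspecific cutting in nearby open chromatin. A free-nuclease control does not exclude the latter, so a variant under such a peak may have no binding to disrupt.

Nor does the compact attachment improve precision. Removing 3×FLAG to reduce the linker from 33 residues to eight leaves Abf1 cutting on both flanks, and bench experience shows that some shortened fusions do not cut at all.

Build the 33-residue fusion, and digest permeabilized cells for 30 seconds at 30°C in 2 mM calcium. Treat a free nuclear nuclease strain identically. For each library, calculate:

Normalized ends = ends per base × genome size / mapped fragments.

Subtract the control, call peaks, and locate strong motif matches (p < 0.001) at them. Send variants that damage these matches for reporter assays, and hold back those at late, poor-motif peaks until binding is independently confirmed.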